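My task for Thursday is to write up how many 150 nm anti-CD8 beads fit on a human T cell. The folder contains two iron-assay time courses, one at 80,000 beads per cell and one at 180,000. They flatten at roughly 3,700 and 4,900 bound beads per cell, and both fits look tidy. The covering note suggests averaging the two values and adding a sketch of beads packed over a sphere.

The plateau moves with dose, which a full surface would not allow. Averaging could leave me at about half the real capacity. Although most beads stayed free, the ones able to bind well may have run out. I need to spin the cells down, discard the old suspension and incubate with new beads, probably three times, continuing until another round adds nothing. I'll report that final load. Depletion is still only a hypothesis, which I can check by offering untouched cells used or unused beads at equal concentration.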